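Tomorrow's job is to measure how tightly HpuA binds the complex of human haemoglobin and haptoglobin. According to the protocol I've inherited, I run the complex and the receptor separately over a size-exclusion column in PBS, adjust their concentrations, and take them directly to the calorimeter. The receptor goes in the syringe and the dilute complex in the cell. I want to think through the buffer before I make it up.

The thing I watch for in Hb calorimetry is a false negative after buffer matching. When concentrated human oxyhaemoglobin and one particular HpuA both spend a night dialysing with no reductant, they can cease to bind, cold room or not. As no one has pinned that on either protein, I need to look at how both of mine are handled.

Both go from column to calorimeter in one session. There is no overnight dialysis for either, so that concern doesn't apply. Binding to the freshly gel-filtered complex is measurable without reductant. Adding β-mercaptoethanol out of habit could even do harm, because haptoglobin's chains are held together by disulphide bonds.

That leaves the ordinary preparations. I'll make one bottle of buffer large enough for both column runs, the dilutions and the control, so that syringe and cell match. I'll titrate HpuA into the complex as soon as the samples are ready, repeat the injections into buffer, and subtract those heats before fitting. I'm making plain PBS and following the protocol as written.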